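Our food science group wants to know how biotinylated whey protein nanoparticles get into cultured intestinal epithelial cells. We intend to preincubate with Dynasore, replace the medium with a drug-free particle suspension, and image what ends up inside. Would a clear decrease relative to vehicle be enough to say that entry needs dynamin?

No, because uptake also depends on attachment. In endothelial cultures, such pretreatment can reduce the surface signal of DNA nanostructures. Your particles and cells may behave differently, so check without assuming a direction.

Stain external and internal particles in separate colours, count nuclei, and compare each colour per cell and per cell area with vehicle. Repeat more gently if cells detach or shrink. On healthy cells, steady or higher surface signal lets you read uptake normally. If it drops, try lowering the control particle dose to match it, and ascribe only any leftover uptake difference to entry.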